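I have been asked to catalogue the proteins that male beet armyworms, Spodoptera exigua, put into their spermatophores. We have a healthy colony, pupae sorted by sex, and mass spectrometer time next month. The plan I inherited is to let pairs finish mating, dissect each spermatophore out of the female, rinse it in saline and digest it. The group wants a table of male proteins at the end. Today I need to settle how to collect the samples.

Everything in that table will be called male, so where the spermatophore forms matters most. One that forms inside a female is exposed to her tissues and secretions, and rinsing may leave her proteins behind. I cannot say how many. Subtracting a virgin female list would also throw away proteins that both sexes make.

My instinct says that stopping a mating would leave me half a spermatophore, but in this species a male that has started goes on to complete it without her. I will collect it from him.

1. I will pair virgins during the dark period and note when each pair couples.
2. At five minutes, I will ease them apart, taking care of his genitalia, and remove the female.
3. I will keep him alive in a clean container and watch until the spermatophore is complete.
4. I will take it with clean forceps, rejecting anything torn or partial.
5. I will snap-freeze it after a short, consistent delay and extract with protease inhibitors.

Completion time, success rate and the best way to separate the moths are not established, so a few pilot pairs come first. I will record when growth stops and compare the bulb, neck and filling with spermatophores dissected straight after natural matings.

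I should still expect cut proteins. Cleavage can occur in spermatophores formed outside the female, which points to the male's own proteases. My search will therefore allow semi-tryptic peptides, and virgin male accessory glands will show me the proteins before transfer.

The protein evidence is thin, resting on immunoblots of a single protein. Purity is inferred, and nobody can promise me that the whole proteome matches a natural spermatophore. Since even five minutes could leave female traces, I will check my table against natural spermatophores and virgin reproductive tracts of both sexes.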